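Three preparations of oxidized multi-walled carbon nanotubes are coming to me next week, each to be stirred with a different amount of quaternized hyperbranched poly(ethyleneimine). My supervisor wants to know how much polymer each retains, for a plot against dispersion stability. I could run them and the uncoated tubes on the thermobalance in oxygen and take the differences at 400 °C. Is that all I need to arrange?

No, I need nitrogen analyses. With this coating, the loss in oxygen below 400 °C runs well beyond the bare tubes' loss plus the polymer that nitrogen indicates. Some nanotube carbon probably burns alongside, and I'd be plotting it as polymer.

I'll wash out whatever hasn't bound, dry the preparations, and have their nitrogen mass percentages measured, together with those of the starting tubes and this very polymer. Each loading in wt% is 100 × (N_preparation − N_tubes)/(N_polymer − N_tubes).

The thermobalance can confirm coating, but the nitrogen estimates go on my plot.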